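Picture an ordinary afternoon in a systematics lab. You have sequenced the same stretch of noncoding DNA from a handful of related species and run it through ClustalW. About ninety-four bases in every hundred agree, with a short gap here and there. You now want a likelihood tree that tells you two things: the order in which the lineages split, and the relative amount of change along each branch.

Most of us would first switch on an indel model, trusting such similar sequences to align correctly. But ClustalW merges columns even here, and a model that scores gaps column by column explains those mergers with events that never happened. Its gain in recovering the splits can become a slight loss. So take your questions separately. For the order of splits, default to gaps as missing. For relative branch lengths, fit the indel model, which can still reduce error by roughly a tenth. The evidence is narrow, so don't assume this ranking holds for other aligners.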